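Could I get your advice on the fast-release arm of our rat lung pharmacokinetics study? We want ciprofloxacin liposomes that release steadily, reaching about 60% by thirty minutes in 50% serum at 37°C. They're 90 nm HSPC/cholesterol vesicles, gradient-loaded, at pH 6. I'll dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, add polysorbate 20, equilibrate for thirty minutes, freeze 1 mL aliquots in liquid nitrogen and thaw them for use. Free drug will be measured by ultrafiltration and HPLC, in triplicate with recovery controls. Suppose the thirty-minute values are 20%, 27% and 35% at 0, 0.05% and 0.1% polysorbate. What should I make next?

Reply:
Extrapolating your three values points to roughly 0.27% polysorbate, but that only helps if the surfactant is raising the release rate. A single thirty-minute reading also includes whatever was already free when the sample met serum, so it could describe a burst followed by very little.

The assay itself worries me least, since your recovery controls should expose losses to the filter or serum proteins. Cholesterol-rich HSPC is certainly a tight membrane at 37°C, but that explains a low baseline and is a reasonable thing to address with surfactant. Sucrose at 90 mg/mL is close to isotonic and should limit fusion during freezing, although protecting the vesicles does not guarantee that their contents stay unchanged.

That last point matters for this drug. Gradient loading concentrates ciprofloxacin inside the vesicles far beyond its ordinary solubility, and it can remain there supersaturated. Ice formation can trigger crystallisation, leaving drug nanocrystals inside liposomes that still look acceptable by size after thawing. Release then requires dissolution before membrane crossing, which slows it. Meanwhile, a membrane weakened by polysorbate is more likely to rupture during freezing. Your rise from 20% to 35% could therefore be mostly drug spilled on thawing, with the remainder releasing as slowly as ever. Adding more surfactant might reach 60% while giving the rats a bolus of free drug plus a slow depot.

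I would next make an unfrozen series from refrigerated stock that has never been frozen, at 0, 0.1, 0.2 and 0.3% polysorbate, adding the surfactant thirty minutes before use. Measure free drug before serum addition and at 5, 15 and 30 minutes, and run your frozen 0.1% preparation alongside. Choose the lowest concentration that starts mostly encapsulated and climbs steadily towards 60%.

Crystallisation is an inference here, but I think it likely enough that freezing is working against you. I am less sure which polysorbate level will hit the target, and that series should tell you.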